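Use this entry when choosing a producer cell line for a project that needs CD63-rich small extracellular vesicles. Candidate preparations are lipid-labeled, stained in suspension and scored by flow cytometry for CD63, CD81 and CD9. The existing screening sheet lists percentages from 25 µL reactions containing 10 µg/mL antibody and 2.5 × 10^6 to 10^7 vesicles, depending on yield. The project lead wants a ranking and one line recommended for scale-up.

1. Hold the ranking until staining is verified. At high vesicle input, a 25 µL reaction can show about a quarter of the CD63 positivity seen in 100 µL. Fewer vesicles can stain better, so the sheet may favor poor producers.
2. Test each antibody on the candidates at 25 and 100 µL, crossing 2.5–20 µg/mL with 2.5 × 10^6 to 10^7 vesicles. The effect is not established for every source. Do not simply double the antibody, because CD63 can stay low despite apparent saturation.
3. Gate against isotypes at each concentration, since rising background can mimic better labeling.
4. Select the cheapest condition where more volume, fewer vesicles and more antibody no longer increase the percentage positive. Steady CD81 and CD9 values cannot vouch for CD63, because they can be insensitive to volume.
5. Restain all candidates with equal vesicle numbers under that condition, so that yield does not influence labeling.
6. Rank the new percentages and recommend a line. Describe them as measured positivity, since even 100 µL may not label CD63 completely.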